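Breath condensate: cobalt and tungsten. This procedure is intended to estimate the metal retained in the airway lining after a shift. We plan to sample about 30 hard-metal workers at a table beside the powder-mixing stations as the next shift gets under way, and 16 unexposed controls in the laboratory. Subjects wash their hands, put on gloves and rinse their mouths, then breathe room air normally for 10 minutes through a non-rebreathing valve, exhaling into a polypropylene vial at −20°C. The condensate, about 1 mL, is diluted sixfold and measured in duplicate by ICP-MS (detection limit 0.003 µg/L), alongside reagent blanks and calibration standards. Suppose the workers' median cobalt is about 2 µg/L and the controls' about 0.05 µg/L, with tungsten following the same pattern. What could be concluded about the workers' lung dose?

The workers inhale unfiltered air beside active powder mixing, while the controls inhale laboratory air. Some inhaled dust is breathed straight back out, so the question is whether enough could reach the vial to matter.

At 2 µg/L, 1 mL of condensate holds only 2 ng of cobalt. A person breathes roughly 80 L in ten minutes. If the air holds 10 µg/m³, a plausible rough level near mixing, that delivers 800 ng. Capturing just 0.25% of it would account for the entire reading, and tungsten would follow because it is in the same dust. Gloves, mouth rinsing and the valve do not block this route, and reagent blanks cannot reveal it.

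Collection should move to a clean room, after workers have changed clothes, with a particle filter on the inlet and identical conditions for controls. Room air drawn through the apparatus should serve as a field blank.

As planned, the fortyfold difference cannot be read as lung dose, because dust breathed during collection could explain much or all of it.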